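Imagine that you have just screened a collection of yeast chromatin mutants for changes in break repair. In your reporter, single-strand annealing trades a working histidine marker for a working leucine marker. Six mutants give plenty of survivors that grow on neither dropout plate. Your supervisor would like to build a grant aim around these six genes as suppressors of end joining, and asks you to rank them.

What would you be ranking? So far, you have measured failure to grow, and cells that annealed correctly can fail on a replica too. Your top hit might have no extra end joining at all. So go back to the nonselective plates and sequence the junction in ten to twenty double negatives per mutant. Whatever fraction has the rebuilt gene, move that share of the class into the annealing column. Rank only on end joining confirmed by sequence. Then track cutting and annealed product by qPCR, because your grant may really be about delayed annealing.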